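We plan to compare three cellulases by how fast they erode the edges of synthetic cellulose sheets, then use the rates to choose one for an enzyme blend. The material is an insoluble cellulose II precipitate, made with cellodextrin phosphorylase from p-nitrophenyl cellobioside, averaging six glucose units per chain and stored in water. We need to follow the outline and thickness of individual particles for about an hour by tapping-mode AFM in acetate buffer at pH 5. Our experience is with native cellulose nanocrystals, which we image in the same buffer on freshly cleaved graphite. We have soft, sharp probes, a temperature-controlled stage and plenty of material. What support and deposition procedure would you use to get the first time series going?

These chains average only six glucose units, and each carries an aromatic end group. I picture them standing side by side across a sheet a few nanometres thick, held by rather few contacts per chain. A native nanocrystal has long chains anchored along their length, so its good behaviour on graphite may not carry over.

In the storage tube, the sheets presumably coexist with a small dissolved pool of the shortest chains. Dilution will release a few more, but material that has stayed precipitated in water should tolerate modest dilution. Acetate at pH 5 should neither ionise the chains nor appreciably hydrolyse the glycoside within an hour.

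Once the drop lands, a chain leaving an edge could rejoin the sheet, remain dissolved or stick to the support. Graphite offers a good surface for both the nitrophenyl ring and the hydrophobic faces of the glucose rings. Chains could lie flat there and fail to return, and with sparse particles only a few nanometres thick, the bare area could accommodate much of the deposited cellulose. I therefore see a real risk that sheets would shrink or spread into a film without any enzyme. That would mimic the erosion being measured, while also blurring the height baseline.

Mica offers much less incentive for that rearrangement. Its drawback is weaker attachment, but a broad, flat sheet has a large contact area and presents little height for a soft probe to push against. A polycation coating might hold it better, but could also capture cellulases and distort the comparison. Drying could stack or alter the sheets, so I would keep them wet.

I would use freshly cleaved bare mica, apply a gently resuspended, modestly diluted aqueous suspension for about twenty minutes, then exchange gently into a small volume of acetate buffer and tap at minimal force. Before adding the first enzyme, I would follow isolated sheets for an hour at the assay temperature, confirming that position, outline and thickness hold steady. I am fairly confident that mica is the better starting support, though less sure that adhesion will be sufficient on the first attempt.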